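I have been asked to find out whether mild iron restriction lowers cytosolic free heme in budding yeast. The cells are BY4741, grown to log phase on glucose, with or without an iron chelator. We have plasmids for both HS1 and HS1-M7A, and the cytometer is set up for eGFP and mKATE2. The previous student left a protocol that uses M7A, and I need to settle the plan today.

A heme sensor can only show a loss if it holds some heme to begin with, and in yeast that starting load depends heavily on HAP1. When Hap1 works, as in W303, free heme is low even in healthy cells. M7A is then usually almost empty, and I would want HS1, at roughly 70% occupancy, for following a decline.

My cells are BY4741, though. This is an S288C derivative with a transposon partly disabling HAP1, the very background in which the standard advice arose. I can expect M7A to be about a quarter to a little over half occupied, with room to fall. HS1 should be at 95% or more and could stay nearly full through a modest drop.

So I will follow the inherited protocol with M7A. I will measure the eGFP/mKATE2 ratio R, take R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells, and calculate (R − R_empty)/(R_full − R_empty). Then I will compare occupancy with and without chelator across replicate cultures and report the difference in percentage points.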